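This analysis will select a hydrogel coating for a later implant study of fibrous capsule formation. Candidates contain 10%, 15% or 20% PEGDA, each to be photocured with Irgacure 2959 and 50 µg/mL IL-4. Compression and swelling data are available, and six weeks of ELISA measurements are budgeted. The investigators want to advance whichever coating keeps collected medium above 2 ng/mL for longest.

**Preparation will be amended before ranking.** Curing dilute IL-4 inside these coatings can leave nearly all of it undetectable, probably through radical damage or attachment to the network. A ranking could then mistake loss for slow release.

Candidates will instead be cured without protein, using 10% PEGDA (4 kDa) with 0%, 1% or 5% 3-sulfopropyl acrylate potassium salt. The most anionic should retain IL-4 longest. Following five days of PBS washing, sterilisation and triple rinsing, specimens will absorb cytokine from five cast volumes at 2 µg/mL over 24 hours at 37 °C.

**Calculations will use measured loading.** Uptake equals offered mass minus mass in the soak and subsequent rinses, adjusted for gel-free losses. With complete medium changes, fractional release equals Σ(concentration × collected volume) / uptake. Coatings will be ranked by how long collections remain above 2 ng/mL, using identical volumes and intervals.

**Advancement will require activity.** Late samples must stimulate macrophages comparably to fresh IL-4 at equal concentration. Evidence covers only in vitro delivery, so duration after implantation will require separate measurement.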